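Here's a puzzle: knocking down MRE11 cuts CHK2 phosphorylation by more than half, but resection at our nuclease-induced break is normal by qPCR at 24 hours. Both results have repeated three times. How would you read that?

I'd read it as a real ATM signalling defect, with MRE11's role in resection unresolved. One break may need so little MRE11 that the residual pool supplies it even while CHK2 phosphorylation falls. Given 24 hours, a late start can catch up as EXO1 and DNA2 extend resection.

Sample at 0, 2, 4, 8 and 24 hours, with amplicons a few hundred bases and 1 to 3 kb from the break. At each time, ChIP MRE11 beside the cut, subtract IgG background and compare with identically transfected non-targeting cells. Normalise ssDNA to the fraction cut, and blot phospho-CHK2, total CHK2 and phospho-KAP1 from the same samples. Check cell cycle profiles too, since resection depends on the S/G2 fraction. Include CtIP knockdown as a positive control: if that also looks normal, suspect the assay, starting with incomplete restriction digestion, which reads as ssDNA.

An early lag that catches up would show MRE11 contributes. If the curves overlap but MRE11 still arrives, even late, report resection as unchanged at this depletion. Deplete further, ideally with a degron, and repeat the ChIP. If MRE11 stays near background throughout while controls recruit it, your clean nuclease ends may partly bypass it, which a disproportionate drop on co-depleting EXO1 would support. MRE11 nuclease inhibitors aren't equivalent, because they leave the complex in place.

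Before building on the CHK2 result, confirm it with a second siRNA or a rescue, since off-target effects also repeat well.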